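Repeating the last step of a measurement tells you nothing about luck in the first. Take long DNA repeats sized by PCR. Separate reactions give different peaks, possibly because each copies only a few long molecules. Reanalysing one tube merely displays the same accident again, until it looks like a property of the tissue.

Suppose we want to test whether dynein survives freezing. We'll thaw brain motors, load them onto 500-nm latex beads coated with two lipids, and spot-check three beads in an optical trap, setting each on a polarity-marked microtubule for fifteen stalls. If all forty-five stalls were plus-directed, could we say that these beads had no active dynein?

Here the lucky first step is how each bead lands, and the stalls are reanalyses of that tube. Only a small patch faces the microtubule, and engaged motors and the glass probably keep it there. Three kinesin-led landings could easily occur with healthy dynein aboard, and we might discard a good preparation.

So we couldn't. Despite the membrane, each series shows only what engages in one orientation, and we have three trials. Lift each bead clear, release it briefly from the trap to tumble, then recapture it and try the same microtubule. Aim for six active placements per bead, more if plus-ward pulls normally dominate, and accept clear minus-ward stalls in any of them as active dynein.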